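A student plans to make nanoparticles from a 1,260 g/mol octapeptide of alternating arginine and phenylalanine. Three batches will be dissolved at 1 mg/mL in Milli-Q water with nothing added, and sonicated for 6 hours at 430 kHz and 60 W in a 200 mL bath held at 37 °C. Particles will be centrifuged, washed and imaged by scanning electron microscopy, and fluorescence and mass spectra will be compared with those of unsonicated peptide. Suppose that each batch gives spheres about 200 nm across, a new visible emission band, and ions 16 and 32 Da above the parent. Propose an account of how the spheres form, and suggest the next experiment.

I'll start with the water, because at 430 kHz it is a reagent. Collapsing cavitation bubbles split it into radicals, and an amphiphilic peptide should gather at the bubble surfaces, where hydroxyl radicals are most concentrated. Phenylalanine rings are ready targets, so I read +16 and +32 Da as one and two oxygen additions, probably giving tyrosine isomers or dihydroxylated rings.

Could the peptide have assembled before sonication? Alternating arginine and phenylalanine can form β-sheets, and 1 mg/mL is about 0.8 mM. However, four charged arginines repel strongly in water with no added salt, and I would expect any spontaneous assemblies to be mainly fibrillar. To overturn the account, they would have to be 200 nm spheres that survive washing, and they still wouldn't explain the oxidation. I think that is unlikely.

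I also wonder about the handling. Drying for microscopy can turn dissolved peptide into round deposits, but pelleting and washing remove most of that material first. Six warm hours alone should barely oxidise phenylalanine, and the unsonicated spectrum checks for oxidation during ionisation.

My account, then, is that cavitation hydroxylates the rings, and further oxidation couples some of the resulting phenols into dityrosine-like links, giving the visible emission. The modified peptides and oligomers then pack into spheres through aromatic and hydrophobic contacts, with surface arginines limiting growth. Cross-linking is the least established step, since the added oxygens alone don't demonstrate it.

Next I would sonicate with and without a radical scavenger, such as roughly 100 mM tert-butanol, alongside a sample simply held at 37 °C for six hours. I would compare them by light scattering, microscopy, fluorescence and LC-MS, looking in dissolved particles for dimers near twice the parent mass plus 30 Da. I expect the scavenger to suppress oxidation, emission and spheres together. If spheres persist without oxidation, physical assembly is sufficient.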